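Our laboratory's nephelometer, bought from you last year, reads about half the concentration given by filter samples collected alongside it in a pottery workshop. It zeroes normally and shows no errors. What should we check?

The likeliest explanation is that the instrument needs a calibration factor for your dust. Nephelometers are factory calibrated with a standard test dust, and clay and glaze particles scatter light differently per unit mass, so a twofold difference is quite ordinary.

Check these in order:

- Confirm that both methods sample the same size fraction. Nephelometers respond poorly to coarse particles and will read well below an inhalable or total dust filter. Compare against a respirable cyclone sample.
- Make sure the average covers exactly the filter's sampling period, with the inlets close together, and that no old correction factor is stored.
- If the instrument is pumped, measure its flow and check for leaks or a clogged inlet. Clean it as the manual describes and run the span check if it has one, since a normal zero does not prove normal sensitivity.
- Review the filter blanks, pump calibration and conditioning before weighing, as moisture can add apparent mass.

Then run three to five paired samples during typical work. If the ratio is steady, divide the filter concentration by the nephelometer average and multiply the current calibration factor by that figure. If it varies by task, use separate factors. Keep using filters for compliance and silica analysis.

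If the span check fails or the response has fallen over time, send us the serial number and paired results so we can arrange a calibration check.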